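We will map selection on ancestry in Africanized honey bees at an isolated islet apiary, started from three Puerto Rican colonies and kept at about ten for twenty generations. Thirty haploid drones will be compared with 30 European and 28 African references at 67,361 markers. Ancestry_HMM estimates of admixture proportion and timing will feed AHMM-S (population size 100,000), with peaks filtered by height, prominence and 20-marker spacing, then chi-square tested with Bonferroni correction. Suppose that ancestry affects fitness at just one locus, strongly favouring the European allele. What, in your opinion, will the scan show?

Imagine finishing with several convincing peaks, all passing your filters and Bonferroni correction, although only one locus affects fitness. The step those safeguards cannot check is the neutral model. A population size of 100,000 treats drift as negligible, leaving selection to explain large departures from average ancestry.

Your breeding population consists of about ten queens and their mates. Even with extensive multiple mating, haplodiploidy puts the effective size at roughly 20. Twenty generations at that size give a drift coefficient of roughly 0.4, before counting the three-colony founding. For an ancestry starting at 50%, neutral local frequencies would then have a standard deviation of roughly 0.3, against about 0.09 from sampling thirty drones. Drift would only need to rival sampling error to spoil the test, and here its variance is roughly ten times larger. Some neutral regions should approach or reach fixation.

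Those regions are real ancestry blocks, so good reference panels will confirm them and height and prominence filters will retain them. Twenty markers span only roughly 70 kb, so spacing may even count one block several times. Bonferroni cannot repair p-values drawn from the wrong null. Drift can also distort the estimated admixture time, and hence the selection coefficients, though that is secondary.

I expect multiple significant peaks across the genome, mostly false, and in both ancestry directions if you test both. The true locus will probably show high or fixed European ancestry, provided its allele survived founding, but it need not rank first and may be indistinguishable from neutral fixed regions. Calibrate the whole pipeline with neutral simulations incorporating the founding, colony number, haplodiploidy, multiple mating and honey bee recombination rate, accepting that little power may remain. Sampling the Puerto Rican source would reveal pre-existing ancestry skews, while the same European excess arising in independently founded apiaries would provide much stronger evidence of selection.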